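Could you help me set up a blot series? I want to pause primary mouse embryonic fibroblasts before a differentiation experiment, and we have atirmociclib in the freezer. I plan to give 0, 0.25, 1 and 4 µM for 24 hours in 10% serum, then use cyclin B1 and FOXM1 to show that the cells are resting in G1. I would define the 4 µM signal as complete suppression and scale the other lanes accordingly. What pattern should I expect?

Expect both proteins to drop and then possibly climb partway back at 4 µM, which makes that lane an unsafe baseline. They reflect where cells stop, being low in G1 and high in G2/M.

First, compare your doses with the drug's whole CDK profile. Its preference for CDK4 over CDK2 and CDK1 is only about 200- to 300-fold. That margin may run out at a few micromolar, leaving some cells stalled after DNA replication.

Second, run replicate twofold dilutions from about 30 nM to 4 µM. Normalise to total protein and vehicle, and let each curve have its own minimum.

Third, use sister wells for DNA staining, phospho-RB and cell counts. Stronger bands with a growing G2/M fraction and no return of proliferation point to extra targets. If counts recover, consider escape or lost exposure.

Finally, include RB-deficient fibroblasts and a more selective inhibitor. Avoid doses that substantially affect cells lacking RB, and choose the lowest giving clear G1 arrest.

The kinase behind such rebounds remains unidentified, and you will need to find your fibroblasts' threshold directly.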